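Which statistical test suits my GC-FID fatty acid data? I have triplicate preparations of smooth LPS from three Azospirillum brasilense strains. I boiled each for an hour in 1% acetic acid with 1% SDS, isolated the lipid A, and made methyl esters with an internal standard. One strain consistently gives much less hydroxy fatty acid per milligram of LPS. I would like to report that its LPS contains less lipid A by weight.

Before choosing a test, establish that the boiling freed the lipid A equally well. One strain can resist conditions that suit its relatives, and neither replicates nor a GC standard will reveal lipid discarded as intact LPS. This is thinly documented, so check your own samples.

Silver-stain an SDS-PAGE gel of each whole hydrolysate beside an equal load and a one-tenth load of untreated LPS, including a strain known to cleave. A remaining ladder paler than the one-tenth lane suggests at least roughly 90% release. If all pass, keep your protocol.

Otherwise, try 2% each of acid and SDS, then 4%, checking hourly over four hours at 100°C. Redo the resistant strain with the gentlest treatment that abolishes its ladder. Confirm the GC result on an independent preparation boiled in 1 M acetic acid for 1.5 to 4 hours.

Either treatment can shed acyl chains, so measure that loss by running an easy strain under both standard and stronger conditions. Only then compare yields, stating how each strain was treated.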